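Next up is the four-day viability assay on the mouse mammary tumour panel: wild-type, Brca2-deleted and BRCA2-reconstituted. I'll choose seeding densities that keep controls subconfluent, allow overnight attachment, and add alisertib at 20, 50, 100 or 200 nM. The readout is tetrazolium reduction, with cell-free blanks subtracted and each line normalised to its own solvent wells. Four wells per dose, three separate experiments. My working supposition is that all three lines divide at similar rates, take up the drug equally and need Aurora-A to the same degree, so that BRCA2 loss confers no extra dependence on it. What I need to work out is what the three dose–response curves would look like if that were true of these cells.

Let's put alisertib concentration along the bottom and percentage of solvent control up the side. Each point is the tetrazolium-reducing activity left after four days, relative to that line's untreated growth. Normalisation cancels baseline differences in seeding and in metabolic activity per cell, so all three curves start at 100%.

We should ask whether anything could separate them without a difference in Aurora-A dependence. Growth rate is the obvious candidate, because a line that attempts more mitoses loses more ground under an antimitotic drug. If one line doubled four times and another only twice, complete arrest would leave them at about 6% and 25% of control. But we have supposed similar division rates, and the controls stay subconfluent, so that explanation drops out here.

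We should also consider that Aurora-A inhibition can leave enlarged, polyploid cells that still reduce tetrazolium. The signal may then fall less than cell number does, making the curves shallower and raising their floor. To separate the lines, though, this would have to differ substantially between them, and nothing in our supposition predicts that. It mainly means that we should not read the remaining signal as the fraction of cells still able to proliferate.

So we draw three declining curves lying on top of one another, within experimental scatter. We would roughly expect little inhibition at 20 nM and more through 50, 100 and 200 nM, perhaps levelling off above zero. The supposition doesn't fix where the fall occurs, but the lines would share a slope, a maximum effect and an IC50, if the range reaches it. Deleting Brca2 would cause no shift, and restoring it would have nothing to reverse. A reproducibly lower curve for the deleted line, returning towards wild type on reconstitution, would tell us that some part of the supposition is wrong.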